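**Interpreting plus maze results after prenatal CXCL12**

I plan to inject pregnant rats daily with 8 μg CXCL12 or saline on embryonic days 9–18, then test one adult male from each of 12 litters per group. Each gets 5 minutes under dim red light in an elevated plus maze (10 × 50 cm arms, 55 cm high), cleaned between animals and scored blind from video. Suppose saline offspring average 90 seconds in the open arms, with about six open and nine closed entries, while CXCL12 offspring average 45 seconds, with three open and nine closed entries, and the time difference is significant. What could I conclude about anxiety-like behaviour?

Open-arm time falls from 30% to 15% of the session. The main alternative to greater anxiety is that prenatal CXCL12 makes the offspring less active, so that they reach the open arms less often.

To explain a halving of open-arm time, a motor or general exploratory deficit would have to be substantial, and it should reduce closed-arm entries too. Those entries, the usual index of activity in this maze, are nine in both groups. Total entries fall from 15 to 12, but the whole decrease is in the open arms, whose share drops from 40% to 25%. Open visits also last about 15 seconds in both groups, so the rats are choosing those arms less often while entering the sheltered ones normally. Reduced locomotion is therefore an unlikely explanation.

These results would support the conclusion that prenatal CXCL12 treatment increases anxiety-like behaviour in adult male offspring in the elevated plus maze, without evidence of reduced general activity. With one male per litter, the comparison properly reflects 12 independent pregnancies per group. The conclusion concerns treatment of the mother, and leaves open whether CXCL12 acts on the fetus directly or through maternal physiology or care.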